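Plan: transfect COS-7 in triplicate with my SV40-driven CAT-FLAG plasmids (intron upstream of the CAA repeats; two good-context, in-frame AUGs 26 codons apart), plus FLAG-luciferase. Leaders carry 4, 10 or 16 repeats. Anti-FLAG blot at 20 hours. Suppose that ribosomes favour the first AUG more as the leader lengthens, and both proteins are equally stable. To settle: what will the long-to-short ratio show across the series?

The long-to-short ratio will rise across the series, being lowest with 4 repeats, intermediate with 10 and highest with 16. The assumptions fix the direction, but not the size of each step.

Initiation at the first AUG gives the long protein, and initiation at the second gives one 26 residues shorter. That is roughly 3 kDa on a protein of about 30 kDa, which a 12–15% gel will resolve. Both carry the same C-terminal FLAG and are equally stable, so their relative band intensities at 20 hours track relative initiation.

The one thing worth considering is whether splicing could remove the repeats or change the leaders unequally. The intron lies upstream and is identical in all three constructs, and CAA repeats contain neither the GU nor the AG needed for a new splice site. The mature mRNAs should therefore keep their 12, 30 and 48 nucleotides of repeats on top of the same remaining leader sequence. The repeats also add no AUGs and form little secondary structure.

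Differences in transfection, mRNA abundance or loading affect both bands in a lane equally and cancel in the ratio. Luciferase is useful for comparing total output between constructs. I will quantify unsaturated exposures, calculate the ratio for each transfection, and plot it against repeat number, expecting the long form to take a steadily larger share of the CAT signal.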